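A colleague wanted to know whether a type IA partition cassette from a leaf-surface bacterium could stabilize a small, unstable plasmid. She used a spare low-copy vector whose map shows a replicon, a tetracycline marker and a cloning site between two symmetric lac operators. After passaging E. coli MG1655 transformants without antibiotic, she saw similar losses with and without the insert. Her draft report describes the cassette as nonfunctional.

That conclusion is premature. ParB can spread from parS and silence neighboring replication genes, hiding useful partition activity. Her operators could confine it, but only when occupied by LacI, and chromosomal lacI may supply too little. She should add lacIq to the backbone, outside the operators, and repeat the passages without lac inducers. The change can be large enough to turn an apparent failure into majority retention. Since support for the approach is still limited, she should compare cassette and empty vectors both with and without lacIq before deciding.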